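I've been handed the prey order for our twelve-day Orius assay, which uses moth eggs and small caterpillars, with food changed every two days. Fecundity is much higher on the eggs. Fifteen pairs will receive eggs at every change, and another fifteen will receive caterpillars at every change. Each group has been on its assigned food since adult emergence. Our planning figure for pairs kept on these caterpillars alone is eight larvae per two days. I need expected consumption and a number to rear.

Can I use eight as it stands? I couldn't if the same bugs were getting eggs between caterpillar meals. Well-fed Orius can largely wait through two days of poorer prey, taking perhaps a third of the usual number, and a caterpillar-only figure would then overstate intake.

Here, though, the eggs go to different animals. My caterpillar pairs have no rich meals to carry them along, and they are fed just like the pairs the planning figure describes. Ordinary multiplication is right.

Twelve days gives six feeding periods, so expected consumption is 15 × 6 × 8 = 720 larvae, or somewhat fewer if bugs die. I want leftovers in every dish, so I'll offer fourteen at each change. That takes 15 × 6 × 14 = 1,260. Three predator-free dishes, to track escapes and natural deaths, need another 252.

I'll request 1,512 larvae as six batches of 252, with a little extra for poor hatching. At each change I'll count survivors and note dead bugs as usual.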